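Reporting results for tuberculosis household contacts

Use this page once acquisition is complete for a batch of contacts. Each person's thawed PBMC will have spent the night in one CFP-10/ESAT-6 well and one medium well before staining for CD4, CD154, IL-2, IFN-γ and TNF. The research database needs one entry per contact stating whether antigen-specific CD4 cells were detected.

1. Gate CD4 cells expressing at least one cytokine. Overnight CD154 carries non-specific signal, so even its background-subtracted frequency can greatly exaggerate sensitisation.
2. Run MIMOSA on both wells' positive and total counts to account for sampling noise.
3. Enter "detected" only with a false discovery rate of at most 0.01 and at least triple the medium frequency. Significance alone admits slight rises, while ratios alone admit stray events.
4. Verify that calls separate local IGRA-positive and IGRA-negative donors. Assess CD154 alongside, because reports of its specificity are few and conflicting.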